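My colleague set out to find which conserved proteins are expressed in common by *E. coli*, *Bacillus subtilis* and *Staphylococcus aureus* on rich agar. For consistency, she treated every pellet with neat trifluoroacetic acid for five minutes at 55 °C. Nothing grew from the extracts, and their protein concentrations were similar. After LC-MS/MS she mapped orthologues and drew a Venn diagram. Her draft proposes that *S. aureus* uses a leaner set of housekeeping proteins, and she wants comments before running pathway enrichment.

The lean proteome may be a product of lysis. Identical handling does not ensure equal recovery: this acid protocol suits *E. coli* and *Bacillus*, but in *S. aureus* it can forfeit well over half the peptide identifications available from bead-beating. Sterile extracts and matching concentrations give no warning of that loss. Enrichment on the missing orthologues could therefore describe extraction bias.

She should return to one *S. aureus* culture and prepare it both ways in triplicate. For the mechanical arm, she should heat about 2 OD units in 500 µL of 2% SDS at 95 °C for 10 minutes, then beat with 0.1 mm silica beads (6.5 m/s, three times 45 seconds, 90-second breaks). Centrifugation, SP3 cleanup and digestion follow.

With matched peptide loads, unchanged acquisition and no match-between-runs, she can compare fully cleaved peptides and the fraction of protein-coding genes supported by at least two peptides. The penalty is not well characterised across strains, so her own comparison should govern. If the absent housekeeping proteins appear after beating, the diagram needs rebuilding from bead-beaten samples before any enrichment.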